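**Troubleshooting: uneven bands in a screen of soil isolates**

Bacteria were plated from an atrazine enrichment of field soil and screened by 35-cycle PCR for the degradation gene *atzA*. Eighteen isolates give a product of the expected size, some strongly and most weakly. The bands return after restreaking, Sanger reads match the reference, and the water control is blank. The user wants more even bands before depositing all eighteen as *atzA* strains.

The telling detail is weak bands beside strong ones in isolates from a mixed community. Endpoint PCR detects template a thousand to millions of times below carrier levels. Such traces can survive five single-colony passages and sequence perfectly, so boosting the bands would only hide the warning.

**Remedy:** Measure gene abundance per genome before depositing anything.

1. Run replicate qPCRs for *atzA* and a single-copy chromosomal gene on equal amounts of DNA from early, purified cultures. Include a verified carrier, a noncarrier and an extraction blank.
2. Inspect melting curves. For each assay, plot Cq against log10 template and calculate E = 10^(−1/slope).
3. Calculate R = E_target^ΔCq_target / E_reference^ΔCq_reference, taking each ΔCq as carrier minus isolate.
4. Accept values near 1 as support for carriage, and report those around 0.001 or below as traces. For anything between, test several colonies for mixture or gene loss.

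These boundaries rest on limited evidence, and plasmid copy number can shift R. Check representative and doubtful isolates by genome sequencing, searching raw reads as well as assemblies.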